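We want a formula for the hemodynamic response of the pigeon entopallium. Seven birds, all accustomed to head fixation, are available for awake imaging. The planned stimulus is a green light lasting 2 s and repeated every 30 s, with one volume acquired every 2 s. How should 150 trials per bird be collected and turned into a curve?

Write trial i as yᵢ(t) = aᵢ(s∗h)(t) + noise, where s is the light boxcar, h is the hemodynamic response, and aᵢ represents alertness. Suppose, simplistically, that aᵢ is 1 awake and 0 asleep. If a fraction p of N trials are awake, the average approaches p(s∗h). More trials cannot remove that bias, while rejection leaves only pN.

Habituated pigeons doze in darkness, so we must raise p, although the true loss is unknown. With approval, withhold water overnight, supply 0.2 ml for 1 s during each light, and restore access afterward. Track engagement with a jaw sensor.

Drinking introduces two terms. Motion is negligible with a rigid pedestal. Reward activity shares the timing of s, so regression cannot remove it. We limit it by analyzing only the entopallium, selected from a separate run. Separating it would require light-only and water-only trials with eye monitoring.

Finally, fit the detrended mean percent change with s∗h, where h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)] and g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α). Initialize α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25, bounding the undershoot with pilot data.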